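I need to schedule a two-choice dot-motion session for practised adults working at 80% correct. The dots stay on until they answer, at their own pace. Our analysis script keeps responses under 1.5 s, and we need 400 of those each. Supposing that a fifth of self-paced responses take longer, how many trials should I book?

A time cutoff makes me ask whether behaviour will shift to fit it. When people learn a response window, even an unpenalized one, they can end up missing very few trials while accuracy falls to about chance at the limit, probably because they require progressively less evidence. Labs differ on that, so it needs checking wherever such a window is used.

But our cutoff exists only in the script. Nothing happens to participants at 1.5 s, so this really is simple truncation, and the self-paced distribution applies. Dividing 400 by 0.8 gives 500 trials on average. I'll book 540 to cover sampling variation, and trim as usual.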